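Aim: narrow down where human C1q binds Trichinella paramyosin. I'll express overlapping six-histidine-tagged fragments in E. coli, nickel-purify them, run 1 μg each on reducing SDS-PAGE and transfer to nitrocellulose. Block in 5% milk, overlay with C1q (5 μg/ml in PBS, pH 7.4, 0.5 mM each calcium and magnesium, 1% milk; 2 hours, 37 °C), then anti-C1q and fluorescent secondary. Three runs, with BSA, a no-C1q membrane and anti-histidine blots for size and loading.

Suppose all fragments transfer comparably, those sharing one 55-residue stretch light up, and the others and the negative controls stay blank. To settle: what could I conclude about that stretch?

Let's first check whether the amounts could create your pattern. For fragments of roughly 10 to 30 kDa, 1 μg is about 30 to 100 pmol. C1q, at about 460 kDa, is near 11 nM, or 55 pmol in a 5 ml overlay. The fragments could therefore outnumber it, so might strong bands starve the weaker ones? C1q diffuses only about half a millimetre in two hours, and even with rocking, each band would clear roughly tens of microlitres. The bath should barely deplete. A few-fold difference in molar loading is also unlikely to sort positives and blanks by one shared sequence.

C1q has six heads and binds charged surfaces, so a dense band could retain it through individually weak contacts. That prevents you from reading brightness as affinity. However, your blank fragments carry the same tag, come from the same host and sit at similar density, which argues strongly against general stickiness. Signal tracking each fragment's anti-histidine position makes a bacterial contaminant unlikely, and the no-C1q membrane excludes direct antibody binding.

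The remaining issue is folding. Paramyosin is largely a coiled-coil dimer, and SDS-treated fragments may refold only partly. You could miss a site needing the intact structure, or expose residues normally buried. A coiled coil leaves much of its sequence facing solvent, though, so a local site is quite plausible in the native protein.

You could conclude that the stretch contains a C1q-binding site, or an essential part of one, and accounts for the binding detected among these fragments under your blot conditions. That meets your aim. It doesn't yet show that the stretch suffices alone or is the only site in native paramyosin. I would next test the 55-residue peptide and shorter overlapping ones for binding, and for competition with folded, full-length paramyosin in solution.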